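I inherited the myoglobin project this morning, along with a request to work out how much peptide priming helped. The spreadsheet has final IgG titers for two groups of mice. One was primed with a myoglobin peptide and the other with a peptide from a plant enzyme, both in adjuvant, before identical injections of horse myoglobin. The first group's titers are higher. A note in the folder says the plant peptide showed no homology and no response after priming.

But which group moved? An unrelated peptide can pass both those checks and still drag later titers down around threefold. There's too little evidence to say how often, so I can't correct for it. Today I can report only a difference.

I need a repeat with both groups plus adjuvant-only mice, all given myoglobin together. I'll run ANOVA on log10 titers with Tukey intervals. If myoglobin priming beats both, it helped. If it matches adjuvant alone while the plant group lags, I'll report control suppression. Broad intervals would leave me undecided.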